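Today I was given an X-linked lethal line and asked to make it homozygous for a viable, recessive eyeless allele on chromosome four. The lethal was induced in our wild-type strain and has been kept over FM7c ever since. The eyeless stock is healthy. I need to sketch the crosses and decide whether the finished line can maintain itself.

The line will depend on balancer males, so can they carry two eyeless fourths? That fails with FM7-A, Tb¹, a translocation whose males need an unmarked fourth bearing their X tip. This lethal has only ever been over FM7c, which carries its own tip, so the standard scheme applies.

I will cross balanced virgins to eyeless males and collect FM7c sons, then mate those to balanced virgins. From single-pair intercrosses of their offspring, I will select eyeless lethal/FM7c virgins and eyeless FM7c males to found the stock. Where both parents are carriers, about a quarter should be homozygous.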